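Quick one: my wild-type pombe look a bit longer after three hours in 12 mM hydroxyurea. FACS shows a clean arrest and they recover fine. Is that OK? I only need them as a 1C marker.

Yes, that's fine. Hydroxyurea stops DNA synthesis but not growth, and the replication checkpoint holds off mitosis, so wild-type cells get longer. Three hours in 12 mM is a standard treatment, and with a clean arrest and good recovery you have no reason to change it.

A few things will help you get the most from them as a marker:

1. Keep to about three hours at 30°C. Cells slowly make DNA in hydroxyurea, so with longer treatments the peak drifts towards 2C. At 25°C or in minimal medium, they may need nearer four hours.
2. Fix a large batch in cold 70% ethanol. It will keep for months at 4°C and save you repeating the arrest.
3. Process an aliquot alongside each experiment, with the same cell number, RNase treatment and dye concentration, since these all affect peak position. Include untreated log-phase cells as your 2C reference.

Longer cells have a little more cytoplasmic background, so your marker may sit slightly to the right of the 1C peak from small, nitrogen-starved cells. That offset is normal.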